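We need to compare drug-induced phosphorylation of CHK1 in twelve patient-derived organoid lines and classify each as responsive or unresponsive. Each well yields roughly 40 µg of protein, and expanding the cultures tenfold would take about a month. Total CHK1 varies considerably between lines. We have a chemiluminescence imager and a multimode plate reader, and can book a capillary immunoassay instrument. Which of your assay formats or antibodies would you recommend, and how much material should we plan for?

I'd book the capillary immunoassay and measure phospho-CHK1 Ser345 and total CHK1 in separate capillaries from the same lysate. It needs only about 1 to 5 µg per sample loaded, so you shouldn't need the tenfold expansion. Plan on one vehicle and one treated well per line in three independent experiments, which is six wells, or roughly 240 µg, per line, plus a few wells for a pilot.

Cell Signaling Technology's rabbit monoclonal 133D3 for Ser345 and mouse monoclonal 2G1D5 for total CHK1 are well-established western antibodies and sensible starting points. Ser345 reports ATR signalling, but if your drug inhibits CHK1 itself, add Ser296, since that autophosphorylation falls while Ser345 often rises. In the pilot, try 0.2 to 2 mg/mL lysate and antibody dilutions from 1:10 to 1:250 to find a linear range. Use 2 mM hydroxyurea for two to four hours as a positive control, and include aliquots of that lysate in every run.

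Remove the matrix with cold recovery solution containing phosphatase inhibitors, since residual matrix inflates protein readings, then lyse each well in about 20 to 30 µL. Calculate phospho-CHK1 over total CHK1 and compare it with each line's own vehicle. Also report both signals against total protein, because ratios become unreliable when CHK1 is scarce. Set your cutoff beforehand, for example a reproducible twofold rise that exceeds the pilot's noise. Retest negative lines alongside hydroxyurea, since slow growth can mimic unresponsiveness.

A phospho and total sandwich ELISA pair is better if you expect many doses or time points, though it usually uses more lysate. HTRF or AlphaLISA also suits larger screens if your reader supports it. A conventional western at 15 to 20 µg per lane is the fallback and is useful for confirming borderline lines.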